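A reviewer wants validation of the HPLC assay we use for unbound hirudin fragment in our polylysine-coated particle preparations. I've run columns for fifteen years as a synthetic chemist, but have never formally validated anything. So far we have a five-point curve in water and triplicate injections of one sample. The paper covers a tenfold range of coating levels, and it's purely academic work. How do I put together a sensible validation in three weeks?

Three weeks is enough. Use ICH Q2(R2) as your checklist, and concentrate on recovery from real matrix, since free polylysine can bind the acidic hirudin fragment and water standards won't reveal that. Write down your acceptance limits first.

- In week one, check specificity with supernatant from peptide-free particles. Run six standards spanning your samples, aiming for back-calculated values within 5% (15% at the lowest). Confirm the quantitation limit with six injections at signal-to-noise of at least 10, and check carryover after the top standard.
- In week two, spike blank supernatants from your lowest, middle and highest coatings at three concentrations in triplicate, aiming for 90 to 110% recovery. Also take peptide alone through your separation step to catch tube or filter losses.
- In week three, work up six aliquots of one batch independently on each of three days, aiming for RSDs below 5% within days and 10% between days. Your triplicate injections only test the instrument. Check stability over 24 hours in the autosampler and one freeze-thaw cycle.

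Try the highest-coating spike on day one, as it's the likeliest failure. If recovery is low, add acid or salt after removing the particles to break up complexes, or fall back on matrix-matched standards.

If recovery is high or water standards carry over, acidic peptide may be staying in the HPLC when polycation is scarce. Try adding 75 µg/mL polylysine to all standards and separated supernatants. This is unproven for your pair, so confirm clear solutions, resolved peaks, clean polylysine-only blanks and good recovery at every coating level.

A methods paragraph and one supplementary table should cover the reporting.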